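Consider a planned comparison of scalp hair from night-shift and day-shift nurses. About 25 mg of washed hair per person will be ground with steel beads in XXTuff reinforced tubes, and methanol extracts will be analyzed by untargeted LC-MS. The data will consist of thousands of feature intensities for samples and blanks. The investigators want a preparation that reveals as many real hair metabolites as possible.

The decisive step is to move the powder out of the milling tube while it is still dry. Adding methanol directly saves powder, but it increases contamination, probably because the solvent extracts plastic that the beads have scratched. Real metabolites that overlap with those contaminants can then be lost in blank filtering.

Begin with methanol-rinsed tubes and beads washed in water and isopropanol, all dried. Vacuum-dry the hair to constant mass, cut it into roughly 1 cm pieces, and mill it with three beads for about 30 seconds. Tip the powder into a clean, tared Eppendorf tube, leaving the beads behind, and weigh it. Do not scrape or rinse out the remainder. Now add 1 mL of methanol, sonicate on ice for an hour and centrifuge. Dry the supernatant and redissolve it in 100 µL of 1:1 acetonitrile and water.

Some background may remain, so take blanks through everything, including milling and a mock transfer. Discard features below three times their blank intensity, divide the rest by each sample's transferred mass, and compare the shifts on those values.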